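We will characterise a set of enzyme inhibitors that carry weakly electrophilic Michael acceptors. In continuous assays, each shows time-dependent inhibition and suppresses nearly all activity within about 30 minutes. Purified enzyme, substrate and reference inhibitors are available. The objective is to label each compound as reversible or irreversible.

Every compound should undergo jump dilution after both 1 and 12 hours of preincubation, stability permitting. Progress curves cannot set this interval, because binding may abolish activity hours before a permanent bond forms.

After diluting 100-fold into substrate, we will divide each final rate by that of an equally aged vehicle control. Substantial, steady recovery will count as reversible over that period, and negligible recovery at both times as irreversible on that timescale. Recovery declining towards zero will provisionally indicate slow inactivation, pending mass spectrometry. Recovery measured only after one hour will leave the compound unclassified.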